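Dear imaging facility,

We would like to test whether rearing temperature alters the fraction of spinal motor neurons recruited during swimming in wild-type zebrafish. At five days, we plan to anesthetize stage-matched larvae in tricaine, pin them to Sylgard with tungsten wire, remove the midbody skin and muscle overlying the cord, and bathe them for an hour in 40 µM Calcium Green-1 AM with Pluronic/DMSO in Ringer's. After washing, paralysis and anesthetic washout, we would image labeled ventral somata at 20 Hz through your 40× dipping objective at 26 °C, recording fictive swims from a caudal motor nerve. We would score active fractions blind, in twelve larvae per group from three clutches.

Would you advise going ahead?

An active fraction depends on which cells enter the denominator, so I am thinking mainly about what this dye will label. Bath loading with AM esters works well on cultured cells, whose membranes are directly exposed. Removing skin and muscle still leaves the larval cord enclosed by its meningeal covering, basal lamina and marginal axon tracts. I would expect damaged muscle and superficial cells to take up much of the dye, with weak or patchy loading of healthy motor neurons. The brightest neurons might be those injured during dissection, and a longer soak would not reliably fix that.

Even with good penetration, the ester would not distinguish motor neurons from neighboring ventral interneurons. The measured fraction could therefore reflect dye access and cell mixture. Pressure injection into the cord would improve access but leave identity unresolved. Retrograde filling from muscle addresses both, although it samples only the neurons supplying the injected region.

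Other concerns seem smaller. Stage matching addresses the different developmental rates, and testing everyone at 26 °C is appropriate for detecting a lasting rearing effect. Tricaine suppresses activity, but the nerve recording will show whether swimming has recovered and allow comparison at similar swim frequencies. Imaging at 20 Hz will not resolve individual cycles, but it should capture recruitment across a bout.

I would not go ahead with bath loading, because I am fairly confident it risks too few healthy, identifiable motor neurons. Instead, I would backfill them with Calcium Green-1 dextran through small, consistently placed muscle injections roughly a day before imaging, at matched stages. As a precaution, I would finish each recording with a strong stimulus to check that cells silent during swimming can produce a signal. The result would then describe recruitment among labeled, responsive motor neurons.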